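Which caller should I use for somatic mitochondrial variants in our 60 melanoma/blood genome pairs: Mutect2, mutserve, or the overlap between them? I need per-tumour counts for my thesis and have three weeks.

I'd use Mutect2 for the counts and mutserve as a cross-check. A strict overlap gives a cleaner list, but keeps shared errors, inherits both callers' misses and largely loses indels, since mutserve is mainly a substitution caller. At genome sequencing depths, your threshold and filtering will matter more than the caller.

Extract the chrM reads so that everything runs quickly, and confirm that your reference is rCRS, as the original hg19 chrM differs. Run Mutect2 in mitochondrial mode on each tumour and blood, followed by FilterMutectCalls. GATK's mitochondrial workflow adds a shifted reference to recover calls near the ends, but don't lose days installing it. For each tumour variant, count the supporting reads directly in the blood, because absence from a VCF doesn't establish absence from the sample.

I'd count passing substitutions above 5% in the tumour, supported by at least two reads per strand and below 0.5% in well-covered blood. That loses some real mutations, but below 5%, systematic errors can inflate counts despite deep coverage and all these filters. Keep those near homoplasmy, since somatic mutations can get there. Report indels and shared heteroplasmies separately, and mask the troublesome positions around 302 to 316, 513 to 525, 3105 to 3109 and 16180 to 16195. Run Haplocheck and confirm that each pair's haplogroups match, because one swap or contaminated tumour can add dozens of false mutations.

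Expect around one or two per tumour, with some zeros. Outside the control region, they should be mostly G>A and T>C on the reference strand, even in melanoma, where mtDNA shows little UV signature. Lower the cutoff only if pooled calls at 1 to 2%, 2 to 3% and 3 to 5% keep that pattern in every bin you add, without excess transversions such as T>G or C>A. Inspect outliers and caller disagreements in IGV, watching for nuclear mitochondrial insertions in tumours with low mtDNA copy number.

Get five pairs working in the first few days and finish the cohort by the middle of week two, leaving the rest for review and writing. If GATK stalls you, mutserve alone with the same filters is defensible for substitution counts. A supplementary table giving counts at 1%, 3% and 5%, plus the overlap, will answer the obvious examiner's question. Mark lower calls as unresolved if their spectrum is abnormal.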